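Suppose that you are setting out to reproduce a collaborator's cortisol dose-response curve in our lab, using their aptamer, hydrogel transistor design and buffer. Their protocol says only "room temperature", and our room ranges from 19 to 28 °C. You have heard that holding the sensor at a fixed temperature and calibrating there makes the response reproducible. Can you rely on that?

It is a sensible starting remedy that needs confirming on your device. Without it, temperature changes can erase or invert the response despite a normal baseline.

1. Ask for the collaborator's actual temperature, since their curve may not apply elsewhere.
2. Test there and at 19, 23 and 28 °C, since an arbitrary setting could be silent. Run triplicate blanks, mid-range and near-saturating doses, plus a nonbinding strand, comparing sign and size.
3. Hold a clearly responsive temperature, preferably theirs, and repeat the doses to check stability. If they agree, calibrate and run the replication there.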